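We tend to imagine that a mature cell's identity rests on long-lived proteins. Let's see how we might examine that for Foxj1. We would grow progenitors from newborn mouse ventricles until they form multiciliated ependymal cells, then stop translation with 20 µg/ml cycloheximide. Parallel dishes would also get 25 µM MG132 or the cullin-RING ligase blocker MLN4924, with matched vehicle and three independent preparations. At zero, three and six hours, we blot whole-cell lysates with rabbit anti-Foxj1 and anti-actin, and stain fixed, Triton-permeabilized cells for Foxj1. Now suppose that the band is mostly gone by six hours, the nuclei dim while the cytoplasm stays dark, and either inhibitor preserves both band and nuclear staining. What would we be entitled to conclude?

We could conclude that Foxj1 is short-lived in these mature cells, with a half-life of roughly three hours or less, and that its removal depends on the proteasome and on cullin-RING ligase activity.

Cycloheximide cuts off the supply, so the fading signal follows the protein already made. We might wonder whether Foxj1 has merely moved or become invisible to our antibody. But protein that had moved to the cytoplasm would still be in a whole-cell lysate, and masking by folding or a binding partner would not survive a denaturing gel. We would need a covalent change that hides it in both assays and is also prevented by two inhibitors acting at different steps of protein destruction. That is far-fetched when ordinary degradation predicts everything we see: MLN4924 stops the ligases from attaching ubiquitin, MG132 stops the proteasome from digesting tagged proteins, and either keeps Foxj1 in the nucleus.

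So these cells, settled as they look, must keep making Foxj1, replacing most of their stock several times a day.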